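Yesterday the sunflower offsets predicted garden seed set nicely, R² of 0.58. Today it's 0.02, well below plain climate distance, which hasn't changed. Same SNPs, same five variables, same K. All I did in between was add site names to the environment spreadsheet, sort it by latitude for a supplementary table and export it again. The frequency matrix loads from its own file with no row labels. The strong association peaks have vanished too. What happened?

Sorting by latitude almost certainly broke the row match. Your unlabelled frequency matrix is paired by position, so populations now get the wrong climates. That erases the peaks and ruins the offsets, while climate distance never uses the genotypes.

- Recover the original order from yesterday's export, version history or the population list that built the matrix.
- Reorder the environment rows, keep site names out of the predictors, and refit. The peaks and R² of 0.58 should return.
- If they don't, compare the two exports for shifted columns or altered decimals.

Then add site IDs to the matrix, join by ID, and make the script stop on any mismatch. Regenerate anything produced since the sort, and build the supplementary table from a copy.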